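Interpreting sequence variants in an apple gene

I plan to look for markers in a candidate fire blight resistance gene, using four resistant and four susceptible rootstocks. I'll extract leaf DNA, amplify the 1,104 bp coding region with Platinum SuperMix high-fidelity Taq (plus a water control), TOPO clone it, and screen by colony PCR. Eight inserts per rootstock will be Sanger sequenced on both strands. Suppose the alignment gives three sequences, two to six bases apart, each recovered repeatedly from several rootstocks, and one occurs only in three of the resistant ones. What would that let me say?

The natural reading is that you have three real sequence variants of the gene, and that the one confined to resistant rootstocks is a candidate marker.

Differences of only two to six bases do raise the question of artefacts. Each clone preserves a single amplified molecule, including any polymerase mistakes, and even with a high-fidelity blend some of your 64 inserts will probably carry a stray substitution. Reading both strands catches base-calling errors, but it cannot catch a mistake already in the plasmid.

Those mistakes, however, are scattered across 1,104 positions and mostly appear in single clones. An early error could be shared by several clones from one reaction, but to create one of your variants, the same changes would have to arise in separate PCRs from different rootstocks and become common in each. That is far too unlikely to explain your pattern. Take the consensus of each group and disregard isolated changes.

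The straightforward reading therefore holds. You can report three genuine haplotypes, one found in three of four resistant rootstocks and none of four susceptible ones. Eight plants are too few to establish an association (Fisher's exact test gives a two-sided p of about 0.14), and the fourth resistant rootstock may owe its resistance to another locus. The bases that distinguish that haplotype are sound targets for a SNP assay, which you can then test for co-segregation with resistance in a cross.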